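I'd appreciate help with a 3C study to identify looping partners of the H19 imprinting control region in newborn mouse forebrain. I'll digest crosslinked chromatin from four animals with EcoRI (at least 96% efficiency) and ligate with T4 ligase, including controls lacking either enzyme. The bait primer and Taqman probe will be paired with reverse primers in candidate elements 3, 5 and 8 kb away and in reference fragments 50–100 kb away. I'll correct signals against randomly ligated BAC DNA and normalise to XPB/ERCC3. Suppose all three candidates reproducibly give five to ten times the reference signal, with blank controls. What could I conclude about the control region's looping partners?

You couldn't yet call any of them a looping partner. Fragments 3–8 kb from the bait ligate frequently simply because they are tethered nearby. Random contact falls roughly inversely with distance, and your references are about 6 to 30 times farther away, so a five- to tenfold excess could arise without any loop.

BAC correction handles primer efficiency, ERCC3 handles sample differences, and the enzyme controls confirm dependence on digestion and ligation. None removes the distance effect.

Tile fragments on both sides of the bait, including distance-matched ones, and look for reproducible peaks above the decay curve. At this range, you will probably need a four-base cutter such as DpnII.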